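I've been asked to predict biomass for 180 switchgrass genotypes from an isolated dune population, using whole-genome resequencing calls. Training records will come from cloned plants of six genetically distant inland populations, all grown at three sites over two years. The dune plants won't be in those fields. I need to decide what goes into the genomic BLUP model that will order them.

The inland populations appear at every site, but the dune population appears at none. That lets me remove site and year effects without erasing genetic differences, and it also means I'm predicting a population the model has never met.

Clonal replication and resequencing don't change that. In switchgrass this differentiated, a fixed population term typically takes about 0.05 off the correlation with phenotype inside the new population. Fixed principal components are usually quiet, then occasionally take as much as 0.4. Random folds would show me a near tie.

I'll calculate adjusted clone means without centring by population, since centring behaves much like the population term. Then I'll build one relationship matrix covering inland and dune genotypes, with just an intercept as fixed.

Not every lab gets the same result, so I'll predict each inland population from the other five, withholding all its clones, and compare the three models within it. Unless structure terms come out ahead consistently, I'll order the dune plants by their intercept-only genetic values.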